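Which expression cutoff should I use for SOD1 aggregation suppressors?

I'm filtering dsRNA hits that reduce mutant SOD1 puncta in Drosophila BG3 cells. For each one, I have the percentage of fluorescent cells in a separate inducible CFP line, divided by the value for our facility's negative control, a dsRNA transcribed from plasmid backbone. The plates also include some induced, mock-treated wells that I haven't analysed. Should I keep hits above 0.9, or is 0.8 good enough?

Analyse those mock wells before choosing. Backbone dsRNA can have off-targets, and if one lowers CFP, a hit scoring 1.0 has lost expression too.

Compute c = backbone/mock across independent runs, with a confidence interval. Use cell intensities as well, because percentages can miss partial dimming. Your real cutoff is c times the nominal one. If c were 0.7, for example, your 0.9 would admit hits with only 63% of normal expression.

Next, run backbone and mock beside an unrelated dsRNA, ideally one lacking 19-nucleotide fly matches on both strands. When all three agree closely, you need no adjustment. When the two dsRNAs are equally reduced, a general treatment effect is likely, so normalise to dose-matched controls. When backbone is the odd one out, multiply your scores by c for now, and recheck CFP and puncta against the validated control. The precedent is a single screen with no effect size reported, so yours may be fine.

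Finally, titrate the inducer to learn what expression loss reduces puncta by itself, set your tolerance below that, and confirm hits with non-overlapping dsRNAs.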